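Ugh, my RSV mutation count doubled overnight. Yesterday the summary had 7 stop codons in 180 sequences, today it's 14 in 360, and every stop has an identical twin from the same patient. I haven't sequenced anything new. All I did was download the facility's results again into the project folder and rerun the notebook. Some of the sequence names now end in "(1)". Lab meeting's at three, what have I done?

You've almost certainly loaded every sequence twice. The second download was saved beside the first with "(1)" added to the names, and the notebook read both sets. Your result is still 7 stops in 180 sequences, and the frequency hasn't changed.

1. Copy the project folder somewhere safe, outside the path the notebook searches.

2. Move the files with "(1)" in their names out of the project altogether, since a subfolder may still get scanned. Check that each has an original, and look for a duplicated folder too.

3. Move out any combined FASTA or alignment generated today, restart the kernel and run all cells.

4. Confirm that you have 180 sequences and the same 7 stops. If you still get 360, print the list of input files to find the extras.

Don't remove duplicates by sequence, because different genomes from one patient can be identical. If time gets tight, present yesterday's summary. Avoid today's confidence intervals and p-values, as the doubling makes them look better than they are.

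After the meeting, compare checksums of the two downloads in case the facility updated anything, and have the notebook read its filenames from a sample sheet.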